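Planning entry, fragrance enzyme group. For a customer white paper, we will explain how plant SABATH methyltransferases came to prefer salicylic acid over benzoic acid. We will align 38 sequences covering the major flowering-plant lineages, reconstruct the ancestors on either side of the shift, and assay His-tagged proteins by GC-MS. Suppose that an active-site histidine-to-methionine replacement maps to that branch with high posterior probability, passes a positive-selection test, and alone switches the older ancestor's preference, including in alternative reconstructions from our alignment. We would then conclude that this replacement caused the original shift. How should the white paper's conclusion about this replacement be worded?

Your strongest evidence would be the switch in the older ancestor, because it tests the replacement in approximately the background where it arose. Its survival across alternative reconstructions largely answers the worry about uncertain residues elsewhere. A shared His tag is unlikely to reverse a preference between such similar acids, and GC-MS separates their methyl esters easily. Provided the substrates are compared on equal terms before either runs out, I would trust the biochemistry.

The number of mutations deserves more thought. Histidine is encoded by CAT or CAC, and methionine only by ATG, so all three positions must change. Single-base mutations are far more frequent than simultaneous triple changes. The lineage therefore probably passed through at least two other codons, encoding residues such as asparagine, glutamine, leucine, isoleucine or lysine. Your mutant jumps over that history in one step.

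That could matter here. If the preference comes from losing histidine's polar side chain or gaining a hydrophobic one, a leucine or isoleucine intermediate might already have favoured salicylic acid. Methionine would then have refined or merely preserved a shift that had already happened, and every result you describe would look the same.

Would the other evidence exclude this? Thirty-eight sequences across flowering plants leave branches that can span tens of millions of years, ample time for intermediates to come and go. And how do we know that methionine had arrived by the end of that branch at all? The younger ancestor is inferred from whichever descendants were sampled. If several lineages reached methionine independently, and their relatives with histidine or an intermediate were left out, the reconstruction could merge those gains into one early event. The posterior, the selection test and the alternative reconstructions all use the same alignment, so they could agree and still be wrong.

Three nucleotide changes make repeated origins sound unlikely, but a strongly favoured residue can be reached more than once. In that history, a different position might have produced the original shift, and your mutant would work just as well. These data cannot tell the histories apart. Many more sequences, especially from early-branching members of each lineage, could expose both intermediates and separate origins.

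I would write: “Replacing histidine with methionine is sufficient to switch the reconstructed ancestor's preference to salicylic acid. Whether it occurred during the original shift is unresolved, because our sampling could mistake later convergent gains for one ancient change.” Credit this position historically only if much denser sampling supports that timing.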